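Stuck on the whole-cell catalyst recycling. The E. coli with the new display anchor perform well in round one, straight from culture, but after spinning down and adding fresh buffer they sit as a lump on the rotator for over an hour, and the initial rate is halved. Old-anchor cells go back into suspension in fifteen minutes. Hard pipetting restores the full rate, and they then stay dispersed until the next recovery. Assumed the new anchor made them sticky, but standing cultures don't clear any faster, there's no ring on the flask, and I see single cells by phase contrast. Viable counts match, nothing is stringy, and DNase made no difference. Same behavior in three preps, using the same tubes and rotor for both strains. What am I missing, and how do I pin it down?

You are probably seeing adhesion that needs forced contact. Centrifugation presses the cells together, and the new anchor may make that pellet more cohesive, either through weak surface interactions or tighter packing. Your settling and ring tests only detect spontaneous aggregation and surface attachment, so both can miss this. Full recovery after pipetting says the catalyst is intact and the lump is limiting substrate access.

To pin it down:

1. Adjust fresh cultures of both strains to OD600 0.5 and spin 5 mL portions in identical 15 mL tubes at 1,000, 3,000 and 8,000 g for ten minutes, keeping an unspun control. Leave pellet and supernatant in place, since resuspending erases the difference. Roll at about 33 rpm and read the liquid's OD every 15 to 30 minutes for two hours, adjusting so the old strain disperses gradually. Compare areas under the curves across three preps, where smaller means slower dispersal. Then resuspend fully, check that total ODs match and measure rate per recovered OD. Worsening with force supports compaction, without proving direct binding.
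2. Exchange another portion into the same buffer over a membrane without forming a cake. If it stays dispersed, pelleting is the trigger. If it clumps, vary buffer salt and pH.
3. Compare fresh cells with cells after round one. If only used cells lump, reaction exposure contributes, so try washing before recovery.
4. If available, test the anchor without its enzyme, or lower the induction, to see whether the passenger or display density matters.

For recycling, use the gentlest spin that recovers the cells, decant promptly, and pipette the pellet into a smooth slurry in a small volume before topping up. Add substrate last so dispersal does not distort the initial rate. At larger scale, tangential flow filtration or alginate immobilization avoids pelleting.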